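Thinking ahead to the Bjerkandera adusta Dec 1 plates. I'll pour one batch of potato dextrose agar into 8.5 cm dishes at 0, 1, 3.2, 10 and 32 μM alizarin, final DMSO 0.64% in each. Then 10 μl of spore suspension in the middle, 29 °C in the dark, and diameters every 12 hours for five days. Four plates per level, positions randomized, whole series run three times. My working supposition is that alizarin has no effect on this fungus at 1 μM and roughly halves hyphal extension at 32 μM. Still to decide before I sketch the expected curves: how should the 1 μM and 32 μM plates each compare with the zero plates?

Colony diameter records how far the hyphal front has advanced, so it reflects the starting drop, the germination lag and the subsequent extension rate. Delayed germination could make a colony smaller without slowing its hyphae, but readings every 12 hours separate a later start from a shallower slope.

DMSO could also affect extension. However, every plate, including zero, contains 0.64%, a level likely to have only a modest effect. To distort the comparison, it would have to change sensitivity to alizarin substantially, which there is little reason to expect. If alizarin were inactive, all five curves would coincide, whatever the solvent did.

The dish wall could hide a difference, because controls may reach 8.5 cm within five days and let slower colonies catch up. Using only the linear phase before contact avoids this.

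On the stated supposition, the 1 μM curve should overlie the zero curve, while the 32 μM curve should rise with roughly half its slope. With similar lags, those colonies will have gained about half as much diameter beyond the inoculum. For illustration, a 5 mm spot reaching 65 mm at zero would reach about 65 mm at 1 μM and 35 mm at 32 μM.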